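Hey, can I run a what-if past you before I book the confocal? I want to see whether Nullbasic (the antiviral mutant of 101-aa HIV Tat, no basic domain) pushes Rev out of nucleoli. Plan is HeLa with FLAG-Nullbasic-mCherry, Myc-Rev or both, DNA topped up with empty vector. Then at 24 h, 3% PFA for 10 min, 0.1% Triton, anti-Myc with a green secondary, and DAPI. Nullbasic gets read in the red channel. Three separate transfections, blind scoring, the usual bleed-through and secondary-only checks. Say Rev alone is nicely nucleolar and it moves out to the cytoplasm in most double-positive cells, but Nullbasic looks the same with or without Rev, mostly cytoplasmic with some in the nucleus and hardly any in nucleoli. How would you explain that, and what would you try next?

I'd read that as Nullbasic changing Rev's trafficking, most likely through a host factor, and I'd try leptomycin B next.

Rev shuttles continuously, so it can leave nucleoli through faster export, slower import or weaker nucleolar retention. Nullbasic needn't travel with it for any of those. If the two formed an abundant, stable complex, you might expect Rev to pull some Nullbasic towards the nucleus or nucleoli. Seeing no change favours an indirect or transient interaction, although it doesn't exclude binding in the cytoplasm, especially with Nullbasic in excess.

The mCherry is more than twice Nullbasic's size, so I did wonder about it shaping the red pattern. But Tat's basic domain is its main nuclear and nucleolar targeting signal, so losing it already explains poor nucleolar accumulation. The tag might nudge the nuclear-to-cytoplasmic ratio, but it's the same with and without Rev, and mCherry has no targeting activity that should empty nucleoli of Rev. It doesn't change my reading.

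Give the cotransfected cells roughly 20 nM leptomycin B for the last 2 hours to block CRM1. If Rev returns to nucleoli, its relocation depends on export. If it collects in the nucleoplasm, nucleolar retention is also impaired, and if it stays cytoplasmic, suspect blocked import or tethering. Then stain for CRM1 and nucleophosmin to see whether Rev's partners move too, with fibrillarin to show whether the nucleoli remain intact.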